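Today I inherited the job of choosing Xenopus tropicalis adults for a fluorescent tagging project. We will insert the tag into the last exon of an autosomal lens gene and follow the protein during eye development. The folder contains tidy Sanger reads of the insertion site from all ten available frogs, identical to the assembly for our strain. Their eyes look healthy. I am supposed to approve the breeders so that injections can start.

Ten successes feel reassuring, but I would get identical reads from a frog missing this region on one chromosome. Only a deletion homozygote would fail to amplify. At an allele frequency of 0.1, q² gives just 1% homozygotes while 2q(1−q) gives 18% carriers, so having no failures says little. The assembly describes somebody else's frog, and healthy eyes cannot exclude a recessive allele.

I have no evidence of a deletion here, but one would leave nothing to cut, and a tag opposite it would look homozygous.

My approval will therefore depend on dosage. I will compare the insertion site with a single-copy autosomal gene by qPCR in both sexes, checking efficiencies and normalizing to a verified two-copy sample. Frogs near 1 can breed. Any near 0.5 will be set aside while I map the missing stretch.

I will keep each pair's clutch separate until its dosage is confirmed, and retest any blank tadpole beside an unlinked control. Later, I will call an animal homozygous for the tag only if it has two copies and both parents were tagged.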